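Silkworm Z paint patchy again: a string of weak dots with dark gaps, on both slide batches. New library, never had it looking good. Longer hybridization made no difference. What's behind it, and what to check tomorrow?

My best bet is uneven library coverage, since repeat filtering can leave large holes on the silkworm Z. Next come oligo dropout during amplification and overly stringent washes.

Tomorrow, plot the oligo coordinates in 100 kb bins. Long stretches below roughly 0.1 to 0.2 oligos per kb may look dark and need a supplementary pool. Gaps recurring in the same places also implicate the library. If your probe is double stranded with secondary binding flanks, first try denaturing it with four secondaries (both flanks and their reverse complements, labelled at both ends). Covering both strands may brighten sparse stretches, though empty ones stay dark.

If coverage is even, check the probe on a gel and remake it from the original pool with minimal cycles. Meanwhile, try one slide with double the probe and another washed 5 °C cooler, including a proven paint if available. If nothing helps, sequence the amplified pool.

Check the DAPI too. Extended pachytene chromosomes naturally look beaded, so judge the paint on condensed ones.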